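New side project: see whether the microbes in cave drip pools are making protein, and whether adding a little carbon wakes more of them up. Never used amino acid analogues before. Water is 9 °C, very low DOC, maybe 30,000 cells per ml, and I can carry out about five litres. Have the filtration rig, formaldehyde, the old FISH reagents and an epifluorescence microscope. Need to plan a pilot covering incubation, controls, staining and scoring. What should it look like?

I'd use BONCAT with HPG, a methionine analogue detected by clicking on a fluorescent azide. Buy an imaging kit with a picolyl azide dye that suits your microscope: it clicks more efficiently than standard azide, which can miss many weakly active cells. Test it first on a culture labelled in minimal medium.

Use one pool and 100 ml per bottle. Run triplicates with and without carbon, say 20 µM acetate, for 6, 24 and 48 hours, adding 1 µM HPG for the last six hours of each so the labelling windows match. Add triplicates given HPG for the full 48 hours, in case activity is very low. At the last time point, include duplicate no-HPG controls with and without carbon, plus duplicates killed with formaldehyde before HPG. That totals under three litres. Keep everything dark at 9 °C, in acid-washed, preferably baked glass, since stray carbon could mimic your treatment.

Fix in 2% formaldehyde overnight in the fridge, collect 50 ml on 25 mm, 0.2 µm polycarbonate filters, rinse and freeze. Take sectors through 50, 80 and 96% ethanol, click for 30 minutes in fresh cocktail with 5 to 10 µM picolyl azide, wash in PBS and 50% ethanol, and counterstain with DAPI. Leave FISH for later, including any agarose embedding, which raises background if done before clicking.

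Score 500 DAPI cells per bottle at fixed exposure, calling positives above the no-HPG 99th percentile. Record total counts too: more positives at steady abundance suggests waking, whereas rising totals could mean a few cells multiplying. If signals are faint, cut membrane background by drying the filter face down on a slide coated with 3% gelatine and peeling it off, checking cell recovery. If nothing labels, try 10 to 50 µM HPG.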